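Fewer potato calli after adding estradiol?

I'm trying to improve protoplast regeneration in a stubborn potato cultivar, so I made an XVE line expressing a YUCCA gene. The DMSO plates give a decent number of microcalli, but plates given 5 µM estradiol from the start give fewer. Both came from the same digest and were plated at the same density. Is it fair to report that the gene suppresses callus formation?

Not yet. Those decent DMSO plates may be your phenotype: XVE can leak a useful amount of enzyme, and strong induction may overshoot. Repeat with the untransformed cultivar alongside, giving both nothing, DMSO, or 0.1, 1 and 5 µM estradiol with matched solvent. Over three digests, compare line with cultivar within each treatment, correcting for multiple tests. If your line wins without estradiol, check its transcript level and another transformant. Also try dosing just before your cells first divide. That can beat dosing at plating, though you'll need to test it in potato.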